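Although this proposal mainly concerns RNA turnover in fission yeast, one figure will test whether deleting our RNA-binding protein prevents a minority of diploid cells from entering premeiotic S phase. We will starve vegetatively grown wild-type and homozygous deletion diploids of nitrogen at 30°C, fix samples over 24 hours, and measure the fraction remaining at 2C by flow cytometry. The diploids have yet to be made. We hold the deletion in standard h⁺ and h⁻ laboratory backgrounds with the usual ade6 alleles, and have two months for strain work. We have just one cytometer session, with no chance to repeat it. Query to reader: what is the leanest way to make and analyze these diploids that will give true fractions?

A minority remaining at 2C is a vulnerable endpoint, because several kinds of cell can occupy that peak. Vegetative diploids are mostly 4C, divide down to 2C on starvation, and return to 4C through premeiotic replication. Sampling every two hours early on, and continuing to 24 hours, should reveal that sequence and distinguish delay from persistent arrest.

Haploid contaminants in G2 would also read as 2C. However, complementation between ade6-M210 and ade6-M216 selects against them, and starved haploids largely move to 1C. Fresh diploids grown without adenine make this a minor concern.

Mating-type homozygosis is harder to dismiss. Standard h⁺ and h⁻ strains retain the imprint at mat1 that provokes recombination, so a growing diploid culture can accumulate cells with only one mating type. These remain diploid and Ade⁺, arrest in G1 on starvation, and never begin premeiotic S phase. They reproduce the proposed phenotype exactly. Their frequency can differ between cultures by chance, so subtracting the wild-type value is unsafe, and an iodine-positive parent colony does not exclude them. The imprint-defective alleles mat1-PΔ17 and mat1-M smt-0 remove the main cause while preserving meiosis. Introducing them takes one round of parallel crosses, which fits within two months.

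Finally, asci eventually release spores, so one cell becomes several events, and spore pairs can fall near 2C. Scatter and pulse-width gating help, but discarding spores also removes successful cells from the denominator. Microscopy of the same fixed samples can supply that correction without further cytometer time.

Cross the deletion into mat1-PΔ17 and mat1-M smt-0 backgrounds with complementing ade6 alleles, then select three fresh diploids per genotype, including matched wild types. Run all fixed samples together, gating intact single cells and correcting the denominator from microscope counts of asci and free spores, at four spores per cell. Homozygosis is a risk rather than a certainty, but I am fairly confident it warrants these crosses.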